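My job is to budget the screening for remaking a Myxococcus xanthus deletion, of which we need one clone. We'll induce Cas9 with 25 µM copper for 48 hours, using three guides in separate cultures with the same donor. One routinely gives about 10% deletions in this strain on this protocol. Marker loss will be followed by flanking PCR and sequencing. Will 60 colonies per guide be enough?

Marker loss without deletion might mislead me, but the PCR and sequencing cover that.

I notice that unequal candidates will all face one gentle test, which can make the weaker ones look wholly incapable. Mild copper induction can do this to guides, probably by limiting Cas9, and a short pulse well above the growth-arresting dose sometimes reveals their activity. My other two guides may well give misleading zeros.

That would matter if I were judging those guides or depending on them. I need just one clone, however, and the established guide should supply it. At 10%, about 3/0.1 = 30 colonies give a 95% chance, and 60 give over 99%.

I'll keep 25 µM for 48 hours, budget for 60 colonies each, and patch the established guide's colonies first.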